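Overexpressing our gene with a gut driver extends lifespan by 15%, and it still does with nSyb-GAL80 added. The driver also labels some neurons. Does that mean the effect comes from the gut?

It makes the gut the likeliest source, but what you have shown so far is that the neurons probably aren't required. Even that depends on nSyb-GAL80 really silencing your driver in them. GAL80 works by binding GAL4, so strongly driven neurons can escape even though they express nSyb.

Check this first by crossing in UAS-GFP and staining the brain, nerve cord and gut-innervating neurons, with and without GAL80, in young and roughly 30-day-old flies. If any neurons or their fibres stay labelled, try a second GAL80 copy and image again before repeating the lifespan. Examine the rest of the animal too, because gut drivers often express in Malpighian tubules, salivary glands, fat body or reproductive tissues, which nSyb-GAL80 leaves untouched. Look at the enteroendocrine cells as well, since some nSyb constructs are active there.

The best positive evidence would be the same extension with an independent driver for the same gut cell type, such as mex1-GAL4 for enterocytes or esg-GAL4 for progenitors. Adding tub-GAL80ts and shifting adults to 29°C excludes developmental effects. Alternatively, the 5966 GeneSwitch line lets you compare genetically identical flies, provided you include a driver-only RU486 control.

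A 15% difference can also come from genetic background or hybrid vigour, so backcross the lines for at least six generations and include controls carrying GAL80. Aim for 100 to 150 flies per genotype and sex in two independent cohorts, and check food intake, since eating less can itself extend life. If the neurons are clear and a second driver agrees, you can reasonably attribute the effect to the gut.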